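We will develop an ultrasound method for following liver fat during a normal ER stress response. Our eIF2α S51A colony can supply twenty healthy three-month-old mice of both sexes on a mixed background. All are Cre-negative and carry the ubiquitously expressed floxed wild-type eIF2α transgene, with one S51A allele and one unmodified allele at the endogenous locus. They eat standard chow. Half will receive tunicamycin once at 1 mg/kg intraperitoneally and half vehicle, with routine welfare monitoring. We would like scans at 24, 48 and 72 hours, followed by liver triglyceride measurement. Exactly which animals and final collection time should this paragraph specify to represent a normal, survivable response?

The S51A allele removes the phosphorylation site through which PERK slows translation, and a liver relying entirely on that form copes badly with tunicamycin. Your mice, however, retain one normal endogenous allele and also express the wild-type transgene. Without Cre, the loxP sites leave that transgene in place, so they have two sources of phosphorylatable eIF2α. The metabolic weakness of heterozygotes chiefly emerges on a high-fat diet, which yours do not receive.

The transgene adds protein as well as covering the mutation, but eIF2α works within a three-subunit complex, which limits the effect of surplus subunit. There is little reason to expect it to disable the response in these healthy animals. Mixed background and sex may widen the spread of liver fat, which is acceptable when comparing an ultrasound signal with measured triglyceride.

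Tunicamycin also suppresses appetite and injures kidney tubules, particularly in males. A single 1 mg/kg dose is nevertheless ordinarily survivable over three days when the stress response is functional, and your welfare monitoring covers the expected weight loss. The vehicle and any scanning anaesthetic can affect metabolism, but both groups receive them.

Liver fat should rise over the first 24 to 48 hours and may be receding by 72. That decline belongs to the response you want to follow. Terminal triglyceride will correspond to the last scan, while collecting earlier would sacrifice part of the time course without a clear welfare need.

Specify all twenty three-month-old, Cre-negative, S51A heterozygous mice carrying the floxed wild-type transgene, randomised within sex to ten tunicamycin and ten vehicle. Scan at 24, 48 and 72 hours, and collect livers immediately after the 72-hour scan. I am fairly confident this will represent a normal, survivable response under your planned monitoring.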